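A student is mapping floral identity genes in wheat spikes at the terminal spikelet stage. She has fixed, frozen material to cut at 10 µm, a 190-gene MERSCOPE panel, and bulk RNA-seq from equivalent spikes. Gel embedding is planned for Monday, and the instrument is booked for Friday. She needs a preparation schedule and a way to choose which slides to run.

**Question 1. How should she clear the slides, and what if the spikes are still visible on Friday?**

After embedding on Monday, she gives them one day at 47 °C in clearing buffer containing proteinase K. On Tuesday they move to the same buffer without enzyme at 37 °C, where they can wait one to four days. A visible spike calls for neither rejection nor further digestion. The transparency rule comes from animal tissue, whereas wheat has walls that protease and detergent probably leave behind. Such sections can yield good data, so that rule might eliminate her whole batch.

**Question 2. What should decide whether a slide is loaded?**

Fluorescence should decide, because transcripts must be detected above the tissue's own glow. Ahead of hybridization, she takes a 10× DAPI-channel image and notes the illumination. She photobleaches in 70% ethanol for 3–8 hours, using repeat images at unchanged settings to see whether the longer times are needed. On Friday she looks again before staining and adds 3 hours of bleaching if the glow is still strong. She then applies DAPI and PolyT and verifies both by microscope. A slide qualifies when its digestion is over, its autofluorescence has declined and its nuclei contrast clearly with their surroundings.

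**Question 3. How will she know that she chose well?**

The decoded data will tell her. Depending on the panel, she can hope for around a hundred transcripts per cell after filtering, a few blank barcodes per thousand detections, and a Spearman correlation of roughly 0.6–0.7 with her bulk data. Familiar markers should appear in their expected organs. The schedule rests on little evidence and has no numerical brightness limit, so she should compare her saved images with each run's quality. She should also mount extras, since replicates differ in RNA quality, adhesion and transcript capture.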